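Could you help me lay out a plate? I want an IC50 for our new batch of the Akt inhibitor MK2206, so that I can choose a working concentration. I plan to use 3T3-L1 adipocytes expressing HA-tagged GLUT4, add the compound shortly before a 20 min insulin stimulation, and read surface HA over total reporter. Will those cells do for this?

Run a wide MK2206 dilution series in your reporter cells at one fixed insulin dose, with matched DMSO and both basal and insulin-only controls. Subtract basal, scale to the insulin-only response, and fit a four-parameter curve for each of three independent experiments.

Parental cells become important when scoring siRNA knockdowns, which a tagged 3T3-L1 line can largely miss. Your treatment is brief Akt inhibition, and even that line is no less sensitive to it than endogenous GLUT4. Use the HA readout and choose your concentration from the curve.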